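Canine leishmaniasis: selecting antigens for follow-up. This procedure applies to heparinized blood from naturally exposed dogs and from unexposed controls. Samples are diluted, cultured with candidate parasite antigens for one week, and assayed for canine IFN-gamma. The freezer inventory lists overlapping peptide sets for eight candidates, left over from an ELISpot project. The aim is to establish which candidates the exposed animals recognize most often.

1. Obtain the candidates as recombinant proteins. The stored peptides may give falsely negative results over a week, probably because blood enzymes digest them before responding cells finish expanding. Keep them for short assays or isolated mononuclear cells.
2. Check endotoxin, which can inflate responses. Multiply EU/mg by µg/mL and divide by 1,000, aiming below about 0.1 EU/mL.
3. Validate locally, because the supporting human evidence is limited and inconsistent. Test a known antigen in both formats, overnight and at seven days, in exposed and unexposed dogs. A peptide response confined to the overnight test points to a format artifact.
4. Culture 1:10 blood in RPMI with glutamine and 5 µg/mL protein for seven days at 37°C in 5% CO₂.
5. Include medium, mitogen, a known protein antigen, and an identically produced irrelevant protein. Mitogen alone cannot expose antigen loss.
6. Subtract each dog's background and derive cutoffs from unexposed animals. Compare candidates only within one format, since format can outweigh real differences in recognition.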